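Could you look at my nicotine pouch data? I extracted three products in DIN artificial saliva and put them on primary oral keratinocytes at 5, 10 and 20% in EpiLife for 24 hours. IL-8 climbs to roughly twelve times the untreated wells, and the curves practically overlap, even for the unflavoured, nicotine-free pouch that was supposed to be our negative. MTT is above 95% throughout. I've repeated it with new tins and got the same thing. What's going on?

My best bet is the artificial saliva itself. It is the one thing dosed identically across all three products, and untreated wells don't control for it. There are three causes worth considering.

1. The cells are responding to the recipe. Even salt-only DIN saliva at 5 to 20% can drive a dose-dependent IL-8 rise as large as yours in oral keratinocyte monolayers while MTT stays normal. The reason is uncertain. It contains about 1 mM calcium against 0.06 mM in standard EpiLife, so your doses give roughly 0.11 to 0.25 mM, enough to start keratinocytes differentiating. It also adds potassium and dilutes the supplements. Extract directly in EpiLife, or try calcium-free saliva, checking first that its blank is quiet.

2. The saliva stock or extraction equipment carries microbial products, which can pass through a sterile filter and induce IL-8 without affecting MTT. Make fresh saliva with cell culture grade water in pyrogen-free plastic.

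3. The pouches share an active ingredient. Even your negative probably contains similar filler, salts and alkaline pH adjusters. Measure the pH and osmolality of the dosed media, and include matched controls if either has shifted.

One plate should separate these. In triplicate for 24 hours, run untreated cells, your current extract, and pouch-free saliva taken through the whole extraction at 1, 2.5, 5, 10 and 20%. Add fresh saliva with and without calcium at 20%, EpiLife brought to 0.25 mM calcium, and 10 ng/mL TNF-alpha as a positive control.

If old and fresh saliva both reproduce the rise, it's the recipe, and the calcium wells will show whether that is the ingredient responsible. If only the processed blank does, suspect the stock or equipment. If all the blanks are quiet, it's the pouches, so extract the fleece and filling separately.

Hold off calling the products inflammatory or equivalent until you have compared them with a matched blank, since this background could hide real differences. If you must keep the full DIN recipe, use the highest percentage whose blank stays within the scatter of untreated wells, and hold it constant across doses. If the blank stays high, pilot a 30 to 60 minute exposure followed by fresh medium, or use reconstructed oral epithelium. Its IL-8 is much less sensitive to saliva, though it still needs a blank for each endpoint.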